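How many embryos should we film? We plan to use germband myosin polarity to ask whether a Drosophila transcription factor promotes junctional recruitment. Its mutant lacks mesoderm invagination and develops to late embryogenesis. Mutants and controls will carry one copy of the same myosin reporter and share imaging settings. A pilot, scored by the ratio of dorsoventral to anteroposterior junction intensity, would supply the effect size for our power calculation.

**Best answer:** Unequal reporter brightness is the usual objection, but your matched dosage and settings deal with that.

I would worry instead that your groups differ in a second quantity that enters the score. Such a quantity can produce a gap by itself, and replication only makes that gap more convincing. In binding assays based on a probe's tumbling, nucleic acids in cell lysate raise the reading with no target present, probably by thickening the solution. Extra wells won't cure that.

Your second quantity is orientation. Controls experience the pull of invagination and mutants don't, so controls may score higher with identical recruitment. You would be powering a study to assign your gene a job it may not have.

That pull can rotate myosin-rich junctions towards the dorsoventral axis, raising any axis-based score, including your ratio. Findings vary between labs, so check cell and junction orientations in the pilot. Synchronise movies to extension onset, fit the second harmonic of intensity against junction angle in each cell, and take its unprojected amplitude before averaging. Analyse alignment separately. Then base the sample size on the between-embryo variation in amplitude and its rate of change, and on the smallest difference you would care about.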